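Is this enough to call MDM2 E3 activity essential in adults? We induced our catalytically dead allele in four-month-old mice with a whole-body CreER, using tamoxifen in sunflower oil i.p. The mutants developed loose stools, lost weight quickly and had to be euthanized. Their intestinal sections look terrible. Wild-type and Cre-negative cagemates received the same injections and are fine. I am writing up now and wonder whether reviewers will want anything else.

They should ask for a second injection route. Your allele leaves p53 ready to fire, and intraperitoneal tamoxifen in oil can severely injure the gut in that state. Your cagemates show only that unsensitized mice tolerate the procedure. The mutants might live for months if induced differently.

Add subcutaneous dosing to your protocol and try a few mutants with Cre-positive wild-type littermates. A suitable course above 20 g is 3 mg, 2 mg, 2 mg and 2 mg on consecutive days, at different spots on the back. If your original doses differed, match them for the route comparison. Weigh every day and take tissue five and ten days after starting.

Then show that switching equals that in your stored samples, using allele-specific PCR and ideally a Cre reporter, and that p53 accumulates. Healthy mice with equal recombination would overturn your lethality claim. Run plasma lipase, ALT and AST too, because steady weight can hide pancreatic or liver damage.

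The evidence here is slim, and it does not establish whether oil, local tamoxifen or absorption speed is responsible.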